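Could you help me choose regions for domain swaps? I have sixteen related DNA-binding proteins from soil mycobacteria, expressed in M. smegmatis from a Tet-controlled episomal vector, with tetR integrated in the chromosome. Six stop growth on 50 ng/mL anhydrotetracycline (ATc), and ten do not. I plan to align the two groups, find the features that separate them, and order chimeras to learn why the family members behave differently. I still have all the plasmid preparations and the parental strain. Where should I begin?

A spot fails to grow when its cells accumulate enough protein to cross an inhibitory threshold. ATc does not always free the promoter completely from TetR, so some of your ten negatives could be inhibitors that never reached that amount. Misplacing even one could make you discard the very feature you want. More ATc or less TetR may not fix this, so establish the groups first.

1. Electroporate equal amounts of all sixteen plasmids into one batch of the parent lacking TetR. This is the step that matters most. Include empty vector, a known inhibitor and cells given no DNA.
2. Put the same preparations into the TetR strain without ATc. Normal yields show that the DNA is sound.
3. Plate dilutions on selective agar. For each host, divide construct colonies per microgram by empty-vector colonies per microgram, and repeat independently.
4. Treat ratios under about 0.01 as positive. Inhibitors tend to fall by three orders of magnitude, while one order means little. The evidence behind these figures is slim, so adjust for your scatter and retest borderline genes.
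5. Rank potency by spotting tenfold dilutions of the TetR transformants on 0 to 50 ng/mL ATc, including intermediate doses. Sample any liquid cultures within hours, since cells with lost or rearranged plasmids can dominate within a day.
6. Group as inhibitors all genes reproducibly positive in either test, marking those revealed only without TetR. Missing colonies could reflect either death or arrest.
7. Keep as negatives only those that transform and grow normally without TetR and also tolerate induction. Sequence the promoter and insert from their repressor-free transformants.
8. For negatives you intend as swap partners, compare tagged protein with a known inhibitor by Western blot. Transcript is insufficient, and protein may be scarce even without repression.

Then align the revised groups, choosing swaps between confirmed inhibitors and well-expressed negatives. Run the chimeras through both tests as well.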